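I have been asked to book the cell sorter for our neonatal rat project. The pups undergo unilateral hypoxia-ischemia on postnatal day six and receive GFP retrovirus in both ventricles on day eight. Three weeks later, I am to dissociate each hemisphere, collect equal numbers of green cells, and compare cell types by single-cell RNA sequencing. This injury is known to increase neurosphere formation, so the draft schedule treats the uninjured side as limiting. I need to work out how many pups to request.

Each green cell descends from one that was dividing near the ventricle around injection. Those are mostly progenitors, which the insult kills, and the expanding stem cells are probably too rare to compensate. I should therefore expect the injured side to run short. The evidence is narrow, so I will pilot the sort and calculate R, injured GFP yield divided by contralateral yield, then pool about 1/R times as many injured hemispheres. I will also multiply each cell type's injured-to-contralateral ratio of proportions by R before calling it more numerous.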